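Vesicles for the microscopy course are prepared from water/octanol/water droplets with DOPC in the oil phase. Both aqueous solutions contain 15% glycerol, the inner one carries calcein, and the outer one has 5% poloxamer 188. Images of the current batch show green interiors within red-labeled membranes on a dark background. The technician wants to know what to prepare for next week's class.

Rupture during octanol separation is a risk with 5% poloxamer when glycerol is left out, and even then results differ between labs for unexplained reasons. These solutions contain glycerol, so the usual preparation applies.

1. Mix the same solutions, keeping poloxamer at 5%, because the enclosed dye and dark background give no reason to lower it.
2. Run the chip at its established settings and let the oil separate, since this already yields intact vesicles.
3. Count dye-filled vesicles in an aliquot before class as usual, because brightfield alone shows them poorly.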